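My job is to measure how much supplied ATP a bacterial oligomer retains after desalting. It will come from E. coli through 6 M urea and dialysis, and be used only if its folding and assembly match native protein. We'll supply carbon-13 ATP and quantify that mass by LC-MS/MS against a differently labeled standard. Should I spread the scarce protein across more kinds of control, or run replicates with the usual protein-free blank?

Misfolding after urea is the obvious fear, but the comparison with native protein covers it.

I am also assigning an extract's contents to one source, which overcounts whenever another source gives the same signal. Weight lost on heating polyamine-coated nanotubes in oxygen can overstate their coating that way, probably because the tubes burn too. Here, ATP and ADP can survive urea and dialysis, apparently from the host, and an ATP-only blank misses them.

But they would have to be indistinguishable from what I add. Mine is heavier. The protein may well carry ordinary ATP, yet that cannot count toward the labeled amount retained. I'll run the replicates, subtract the protein-free blank and divide by recovered monomer.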